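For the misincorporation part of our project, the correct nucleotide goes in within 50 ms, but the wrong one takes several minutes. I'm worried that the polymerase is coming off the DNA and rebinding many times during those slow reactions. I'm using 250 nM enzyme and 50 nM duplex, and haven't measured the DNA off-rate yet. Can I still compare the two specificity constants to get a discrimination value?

Yes, you can, provided the DNA stays essentially saturated with active enzyme. With polymerase in excess, a duplex that loses its enzyme quickly picks up another, so the slow reaction still reports incorporation from the bound complex. What matters is the fraction bound, and you don't need the off-rate to establish that.

Your concentrations are probably adequate if binding is tight. A DNA Kd of 10 nM gives about 95% occupancy, whereas 100 nM gives about 70%, assuming fully active enzyme. The quickest check is to repeat a misincorporation time course at 250, 500 and 1,000 nM enzyme, using a nucleotide concentration at the low end of your range. If the rate doesn't change, carry on. If it rises, work where it levels off. Don't add a DNA trap, since that would make dissociation compete with misincorporation.

Measure the observed rate across a concentration series for each nucleotide under the same conditions, fit a hyperbola, and divide kpol/Kd for the correct nucleotide by kpol/Kd for the wrong one. The correct reaction needs quench-flow points down to a few milliseconds, while the wrong one can be sampled by hand, typically from about 50 µM to 2 mM. Add matching magnesium with the nucleotide to keep free magnesium steady. If you can't reach saturation, the initial slope of rate against concentration still gives the specificity constant.

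The longer incubations do call for a few controls. Hold enzyme and DNA for your longest reaction time, then add the correct nucleotide to confirm that the complex is still active. Check for primer loss as well, and use an exonuclease-deficient variant if your polymerase proofreads. Finally, use very pure nucleotides, because a trace of the correct one can masquerade as misincorporation and make discrimination look too low. Correct and mismatched products often migrate slightly differently on a high-resolution gel, so run them in neighboring lanes.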